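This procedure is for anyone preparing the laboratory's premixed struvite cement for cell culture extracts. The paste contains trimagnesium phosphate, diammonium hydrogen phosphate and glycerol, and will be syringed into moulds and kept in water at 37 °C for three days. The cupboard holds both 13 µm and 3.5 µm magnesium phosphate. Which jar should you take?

1. Take 6 g from the 13 µm jar. Using only the finer powder almost abolishes struvite, promotes dittmarite and leaves no less unreacted material.
2. Mix in 1.5 g of diammonium hydrogen phosphate and 3.2 g of glycerol.
3. Try your actual syringe, because its dimensions affect the force.
4. If the paste flows acceptably, use it. If it is too stiff, remake it with 4.5 g coarse and 1.5 g fine powder, trading some struvite for easier delivery. That ease disappears within about a month, so use the blend fresh.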